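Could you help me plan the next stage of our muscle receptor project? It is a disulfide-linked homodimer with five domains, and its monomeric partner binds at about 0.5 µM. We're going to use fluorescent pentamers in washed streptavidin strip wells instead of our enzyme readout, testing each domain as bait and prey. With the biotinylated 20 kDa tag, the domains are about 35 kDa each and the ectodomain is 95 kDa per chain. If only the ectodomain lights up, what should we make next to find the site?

Most people would first add a dimerising zipper to each domain, or clone overlapping pairs. That may be needless work. In washed pentamer assays, an isolated domain of a homodimeric receptor can read negative both ways even though it binds with about the intact affinity when immobilised for surface plasmon resonance (SPR). That is reason enough to take your existing baits to an SPR instrument before making anything new.

**Prepare the surfaces.** Use streptavidin chips in HBS-EP at 37°C, with about 150 response units (RU) of biotinylated tag as the reference. For each other cell, target capture = reference capture × construct mass / reference mass. That means about 260 RU for each domain and 710 RU for the ectodomain. Immobilise the ectodomain just as you do the domains, so that the affinities are comparable.

**Run the partner.** Gel-filter it just before the session, and prepare dilutions from about 0.05 to 5 µM. Inject at 20 µl/min for long enough to reach a plateau. Regenerate after each cycle. A 2 M NaCl pulse may or may not suit your proteins, so start there and make sure that repeated injections superimpose.

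**Fit the data.** Subtract the tag response, then fit R = Rmax × C / (KD + C), with C the partner concentration, Rmax the maximal response and KD the dissociation constant.

**Choose the next step.** Should nothing bind, including the ectodomain, sort out the assay before interpreting the domains. Should only the ectodomain bind, load the domains more densely and examine their folding. Adjacent pairs and zippered dimers come after that. Should one domain give a saturable curve with a KD close to the ectodomain's, place the main site in that domain and carry it forward, even though its wells were dark.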